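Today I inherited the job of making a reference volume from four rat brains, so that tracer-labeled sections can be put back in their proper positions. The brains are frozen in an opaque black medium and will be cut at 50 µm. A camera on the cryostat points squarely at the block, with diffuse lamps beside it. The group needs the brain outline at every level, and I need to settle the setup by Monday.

Is there any reason to move the camera? Straight-on pictures cause trouble with paraffin, where tissue below the cut shows through the wax and enlarges the apparent outline. There I would use polarized reflection near Brewster's angle, shifting the lamp a few degrees to recover contrast without revealing the depths.

These brains, though, are frozen in opaque medium. Tissue still covered by it is hidden, so the outline I see belongs to the current cut. An oblique view would add foreshortening and could emphasize blade marks, with no translucent wax to justify it.

I will keep the camera where it is. I will lock focus, exposure and white balance, photograph a scale in the cutting plane, and take one frame after each cut, keeping the face clear of frost and debris. Then I will align the frames, segment brain from the black background, and stack the outlines at 50 µm spacing. A routine look at side views and a few matching sections will complete the checks.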